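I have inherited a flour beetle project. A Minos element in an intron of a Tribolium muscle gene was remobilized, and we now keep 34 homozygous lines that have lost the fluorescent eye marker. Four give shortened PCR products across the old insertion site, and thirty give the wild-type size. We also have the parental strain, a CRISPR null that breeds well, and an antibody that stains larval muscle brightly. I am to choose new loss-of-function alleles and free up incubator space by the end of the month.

What catches my eye is that the thirty ordinary-looking lines have never been tested for protein. Their bands describe only the distance between two primers. A Minos line can lose the whole element, keep every exon and still make no detectable protein, and a tiny or distant lesion would escape this gel. Since nulls breed well, survival tells me nothing either. All 34 lines stay until I have stained them.

First, I will confirm that the muscle signal vanishes in the CRISPR null. Then I will stain homozygous larvae from every line, with wild-type and null larvae in each batch.

On unsaturated images, I will take S as mean muscle intensity minus background in the same image. The fraction remaining is (S_line − S_null)/(S_control − S_null). The scatter among control larvae will set my cutoff. Lines that repeatedly fall below it go forward, whatever their band size. I can discard those with normal staining and no other sign of a lesion.

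Next, I will cross candidates to the null, and to a deficiency if one exists, scoring staining and crawling speed against the matching heterozygotes. Those that fail to complement get tested for rescue with a cDNA transgene.

Then I will sequence the entire locus, introns included, alongside the parental chromosome and a precise excision with normal protein and movement. The reference genome alone would confuse strain differences with new damage. If only a small noncoding change appears, I will check its conservation in related beetles and keep the confirmed allele regardless. That change would remain a suspect, since I could have missed a rearrangement.

The warning rests on one fly allele, so only my own staining will show whether it matters here. A blank stain could also mean a strong hypomorph, so key results need a second allele. The four short-band lines deserve sequencing even if they stain, because an inactive protein can retain the epitope.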